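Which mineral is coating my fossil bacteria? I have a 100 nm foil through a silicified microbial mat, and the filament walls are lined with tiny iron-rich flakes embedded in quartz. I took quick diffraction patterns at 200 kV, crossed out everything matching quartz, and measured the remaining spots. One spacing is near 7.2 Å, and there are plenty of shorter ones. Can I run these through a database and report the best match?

You could name the wrong mineral, because your leftovers probably include electrons diffracted by both flake and quartz. Go back and deliberately amorphize the quartz, which succumbs faster than greenalite or siderite at 200–300 kV. Nobody can quote you an established dose, so sacrifice one flake as a test.

Expose everything within the aperture, brightening gradually but never fully focusing. Once the quartz reflections dissolve into a halo, their double diffraction is gone too. Index fresh patterns from edge-on flakes. Several layer silicates give 7.2 Å, so claim greenalite only with its roughly 23 Å superlattice as well.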